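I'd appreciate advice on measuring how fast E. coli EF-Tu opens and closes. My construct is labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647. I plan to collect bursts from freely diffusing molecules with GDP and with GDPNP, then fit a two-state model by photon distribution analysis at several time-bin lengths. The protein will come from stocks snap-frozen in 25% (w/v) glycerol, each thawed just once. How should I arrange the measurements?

That single thaw is what catches my eye. With these dyes at these sites, one thaw can be enough to add a population at an efficiency of about 0.9 to 1, glycerol notwithstanding. It comes unpredictably, and the evidence amounts to bench experience, so check your own material. A two-state fit has to assign every burst to open, closed or exchange between them. It could absorb the extra molecules into the closed state and distort both rates.

Label a new batch and take it to the microscope without freezing. Run GDP first, because nonphosphorylated EF-Tu is then predominantly open and stray high FRET stands out. Look for repeatable histograms with no distinct population above about 0.9, and save them as your reference. Then collect GDPNP data, where you should expect faster interconversion and a shift toward closed. That real shift makes GDPNP a poor condition for judging sample quality.

Treat your frozen stocks as backups, and give each thawed tube its own GDP measurement. Fit its data if the histogram matches the reference. If the share above 0.9 is larger, set it aside and label fresh protein.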